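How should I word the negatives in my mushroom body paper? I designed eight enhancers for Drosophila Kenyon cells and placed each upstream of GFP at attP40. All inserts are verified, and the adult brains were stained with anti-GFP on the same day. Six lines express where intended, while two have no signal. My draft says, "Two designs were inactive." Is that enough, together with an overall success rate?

That sentence assumes those two lines still have Kenyon cells. If the cells were lost or changed identity, a working enhancer could look silent, and you would also overlook a harmful phenotype. Your verified inserts, common site and positive lines cannot exclude this, nor can more GFP-only brains. For now, you can say only that GFP was undetected and the cells' presence was not assessed.

Unless an independent label already identifies the cells, do the following.

1. Stain roughly ten age-matched brains per line with mouse anti-Dachshund and rabbit anti-GFP, using spectrally distinct secondaries. Process a positive line alongside them.

2. Find the Kenyon cell bodies by their position around the calyx, since other neurons also express Dachshund. Image through the entire clusters and score both channels in every brain, judging cluster size and marker brightness against controls.

3. Call a line active if its marked Kenyon cells contain GFP. Normal Dachshund without GFP means no detectable activity at this age. Absence of both is inconclusive.

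4. When both are absent, inspect the rest of that brain. Dachshund elsewhere argues that the stain worked, whereas none anywhere means you should restain. Follow up with another marker, a nuclear dye, mushroom body morphology or an independent transformant.

5. Tabulate the three categories separately, and divide active lines by all lines tested. Yours stays at six of eight even if both negatives remain unresolved.

6. Give brain counts with wording that fits, either "Dachshund-positive Kenyon cells showed no detectable GFP" or "Neither signal was detected in the region, so Kenyon cells may have been lost and activity could not be determined."

Avoid claiming that the enhancer killed anything, because a missing marker establishes neither death nor its cause. There is little evidence on how often this happens, so let the co-stain tell you whether it applies to your flies.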